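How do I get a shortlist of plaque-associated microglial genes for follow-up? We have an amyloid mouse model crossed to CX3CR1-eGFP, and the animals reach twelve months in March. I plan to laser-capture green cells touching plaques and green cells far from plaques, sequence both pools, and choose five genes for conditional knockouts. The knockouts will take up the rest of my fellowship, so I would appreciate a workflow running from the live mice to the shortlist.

Your shortlist depends most on harvest day: preserve the brains in sucrose and leave out fixative. Snap-freezing alone usually makes eGFP too dim to pick cells reliably, and paraformaldehyde sacrifices RNA you cannot spare. With sucrose, bright cells remain visible after dehydration, and RNA integrity numbers (RIN) can exceed 8 despite the soak.

Perfuse each mouse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Give the brain a night in the fridge in 30% sucrose in PBS. Freeze it in isopentane at −40 °C and bank it at −80 °C for at least a day and at most six months. Cut 8-µm sections onto glass at −25 °C, keeping them no more than two days at −80 °C.

Put slides straight into 70% ethanol for a minute. Stain dense plaques for a minute in 0.165% thiazine red in 75% ethanol, and rinse three times for 15 seconds in 75% ethanol. Follow with a minute each in 95%, 100% and 100% ethanol, two five-minute xylene changes, and at least an hour under vacuum.

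You then have three hours to capture, under controlled humidity. Work at 20× with a roughly 7.5-µm infrared spot, adjusting power and pulses per slide. End each session by lysing the cells and freezing the lysate. Pool around 400 cells per location per mouse, column-extract, and make ultra-low-input poly(A) libraries without reversing crosslinks.

This has only one lab's experience behind it, so try a spare mouse now. Check fluorescence after full drying and RIN in the leftover tissue. Fixation and rapid immunolabelling are fallbacks if that fails.

Before ranking genes, compare housekeeping-normalized markers against whole tissue. In cortex you want about tenfold microglial enrichment, depleted neuronal, astrocyte and oligodendrocyte markers, and little immediate early gene expression. Check monocyte and macrophage markers, since those cells can be green too. Rank near-versus-far differences paired by mouse, and confirm your five by in situ hybridization, because a hit could come from neighbouring processes.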